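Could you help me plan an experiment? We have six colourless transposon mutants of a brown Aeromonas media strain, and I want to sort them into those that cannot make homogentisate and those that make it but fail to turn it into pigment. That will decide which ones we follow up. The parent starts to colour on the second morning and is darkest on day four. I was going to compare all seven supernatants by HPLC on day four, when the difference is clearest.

Move the comparison to the second morning, when the parent first shows colour. By day four its free homogentisate may be undetectable, since the precursor can largely disappear within about half a day while darkening continues. Your positive control would then look just like a mutant that never made any.

Grow all seven together, and collect from every flask at the parent's first tint and at intervals of 12 h or less on either side. The mutants give no colour cue, so record growth and extend the series for slow growers. Clear the cells, add 100 µL of glacial acetic acid per mL, centrifuge again and store at −20°C. Run the samples on C18 with detection at 290 nm, and verify the peak by spiking.

Classify the mutants only once the parent gives a clear peak. Absence throughout the series suggests blocked supply, whereas homogentisate without colour suggests a later defect. Test either conclusion by complementation. Evidence for this timing comes from few strains, so let the parent's series confirm it.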